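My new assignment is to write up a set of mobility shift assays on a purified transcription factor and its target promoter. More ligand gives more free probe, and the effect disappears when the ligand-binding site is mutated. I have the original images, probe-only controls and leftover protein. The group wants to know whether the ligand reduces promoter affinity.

I need to know where that probe came from. Preventing nonspecific protein-DNA precipitation also frees probe, and the mutation would abolish that too. I will quantify free, complex, well and smear signals against the probe-only total, treating any deficit as missing. Falling complex suggests release, while steady complex with falling well or missing signal suggests solubilization. Then I will spin out precipitate, check that little material is lost, and measure Kd in solution. I can claim reduced affinity only if the ligand raises Kd clearly beyond replicate uncertainty and a nonbinding analogue's effect.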